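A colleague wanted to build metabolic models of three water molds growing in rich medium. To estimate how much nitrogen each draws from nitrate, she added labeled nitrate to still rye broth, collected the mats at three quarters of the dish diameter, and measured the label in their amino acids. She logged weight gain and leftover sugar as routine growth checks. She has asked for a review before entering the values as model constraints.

Matching colony size and confirming growth is customary, but neither shows that nitrogen is plentiful. Weight can rise and sugar can persist after amino acids are gone. Her mats covered 56% of the surface, and half the supply can disappear by 20%. The models could therefore mistake depletion responses for species traits.

She should measure free amino acids in filtered, deproteinized broth from each dish and divide by the uninoculated value. As a working rule, she should fit only cultures with similar fractions of roughly half or more, repeating with younger mats if needed.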